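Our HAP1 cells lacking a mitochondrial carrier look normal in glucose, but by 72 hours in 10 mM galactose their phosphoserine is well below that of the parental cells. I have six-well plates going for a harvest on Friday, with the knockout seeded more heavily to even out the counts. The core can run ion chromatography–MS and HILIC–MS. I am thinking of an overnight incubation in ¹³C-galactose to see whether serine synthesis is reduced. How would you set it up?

On Friday, add a small volume of concentrated [U-¹³C₆]glucose straight to the medium already on the cells, and quench separate wells 10 and 30 minutes later. Beforehand, use spare wells to find the lowest dose that labels 3-phosphoglycerate (3-PG) strongly.

Your overnight plan relies on a sugar that enters glycolysis slowly, and it requires a disruptive medium swap. Glucose supplies label quickly. Although your knockout looks normal when grown on it, a three-day-old block can persist through a few minutes of exposure.

Submit triplicates, using ion chromatography for 3-PG and phosphoserine and HILIC for serine. Correct for natural isotopes and compute M+3/(M+0 + M+1 + M+2 + M+3). Look at 3-PG first. If it is high and matched between lines, weaker product labeling in the knockout places the block downstream.

Support for this design is still narrow, and very fast rescue by glucose would hide the defect. Harvest unpulsed wells too, looking for 3-PG buildup alongside low phosphoserine and serine. Report the result as relative routing of glucose in galactose-adapted cells.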